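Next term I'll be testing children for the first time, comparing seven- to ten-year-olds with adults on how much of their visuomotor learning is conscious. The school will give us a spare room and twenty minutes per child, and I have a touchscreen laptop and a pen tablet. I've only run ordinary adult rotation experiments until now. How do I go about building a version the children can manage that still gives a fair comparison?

I'd build a short game with a single 45° rotation, and measure conscious learning by having players reach with and without their strategy. Spoken aiming reports are harder for children and can themselves encourage aiming. Use the pen tablet with the laptop upright and a box hiding the hand, since a touchscreen leaves the hand in view. Run the adults on exactly the same game.

Use two targets, 7 cm reaches and a rocket as the cursor, with automatic guidance back to the start. At about five seconds per trial, you can fit 15 practice trials, 20 baseline trials (half without feedback), 70 rotation trials, 16 probes and 15 washout trials into twelve minutes, leaving time for instructions and a break. Encourage quick shooting movements with a generous limit, around 600 ms, but leave preparation time free, because rushing suppresses strategy.

Run the probes without feedback in two blocks of eight, counterbalancing the order. For one kind say, "Fly it the way you did to hit the planet," and for the other, "The wind has stopped, so move your hand straight to the planet." The second, minus baseline, estimates implicit learning, and the difference between them estimates the conscious part. Keep the pause before each block short and equal across ages, because implicit adaptation fades noticeably within a minute.

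The main threat to fairness is that a child who misunderstands the switch looks like a purely implicit learner. Rehearse both picture cues at baseline, have them show you what each means, and finish by checking that they can deliberately aim beside a target. Blocks help too, since frequent switching may carry some aiming into the straight reaches, inflating implicit learning in whichever group aims more or switches less reliably. Report both components in degrees, since proportions become unstable when learning is small, and record age in months.

If the children can't manage the switch, have them tap their intended aim before occasional reaches. If you mostly care whether they can find a strategy, delay endpoint feedback by 1.5 seconds, which suppresses much implicit learning.

Pilot on five or six seven-year-olds, and bring a cushion and footrest so that everyone's posture matches. Start ethics, parental consent and safeguarding checks now.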